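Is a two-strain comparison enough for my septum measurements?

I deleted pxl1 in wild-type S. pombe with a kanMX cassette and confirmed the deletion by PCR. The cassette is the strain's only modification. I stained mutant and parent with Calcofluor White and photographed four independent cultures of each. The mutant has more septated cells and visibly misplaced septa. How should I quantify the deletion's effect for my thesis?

Compare the mutant directly with its parent and report the difference as the effect of deleting pxl1.

Extra controls become necessary when strains carry tagged cytokinesis proteins. In particular, GFP-Bgs1 partly suppresses ring sliding and septation defects in pxl1Δ, and reportedly helps an rng2 mutant, so a modest phenotype in that background probably understates Pxl1's contribution. Your only modification is the deletion cassette, and you see septa with a dye. There is no fusion protein to alter the phenotype, so your two strains are enough.

1. Code the image files so that you score them without knowing the genotype, and apply the same inclusion rules throughout.
2. For each cell with one septum, measure its length L and the distance d between the septum and the nearer end.
3. Convert these to percent offset with 100 × (L/2 − d)/L. A perfectly central septum scores zero. Plot the distribution for each strain and calculate the fraction above 10% in each culture.
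4. Classify all cells as unseptated, singly septated or multiseptated, and give each frequency separately.
5. Subtract the parent's value from the mutant's for each outcome. Calculate confidence intervals using your four cultures per strain as the replicates.

As a rough guide, expect around a third of mutant septa to fall beyond the cutoff, with almost none doing so in the parent. Close to half of the mutant cells should contain a septum. Report your own values as measured, together with the growth conditions.

Still images show where septa ended up, which answers your question. If you later want to demonstrate the sliding itself, image a ring marker roughly every three minutes from spindle appearance, keep Bgs1 untagged, and check that the marked mutant resembles the one you have now. For the present thesis figure, go ahead with the images you already have.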